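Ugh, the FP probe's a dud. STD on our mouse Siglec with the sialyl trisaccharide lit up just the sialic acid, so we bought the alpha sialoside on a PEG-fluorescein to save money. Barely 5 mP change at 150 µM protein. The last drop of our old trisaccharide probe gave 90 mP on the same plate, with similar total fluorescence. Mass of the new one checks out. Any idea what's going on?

Most likely the sialoside alone binds too weakly. Sialic acid dominates Siglec STD spectra because it sits closest to the protein, but its neighbour can look silent and still be needed, binding through hydroxyls or groups whose signals overlap. Simple sialosides often have millimolar Kd values, so 150 µM protein would bind only a small fraction of the probe. Your old probe clears the protein and reader.

The other real possibility is that it binds, but the flexible PEG lets the fluorescein keep tumbling.

To separate them, compete unlabelled methyl alpha-sialoside against the trisaccharide. With the old probe gone, use STD or a plate binding assay, titrating to about 20 mM with the pH matched, and compare with unlabelled trisaccharide on the plate. Include its linkage isomer (2,3 versus 2,6) to see whether a replacement needs that exact linkage.

- If the sialoside is much weaker, go back to the trisaccharide. Labelling an aminoalkyl glycoside with fluorescein NHS ester is economical, as is enzymatic sialylation of a fluorescent acceptor, keeping the original linkage.
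- If it's comparable to your trisaccharide, blame the PEG and use a two- or three-carbon linker.

I'd reorder the old probe now, since at 10 to 50 nM even 100 µg covers thousands of small wells. More protein is unlikely to be worth the cost. If you need data meanwhile, an ELISA-style assay with a multivalent biotinylated sialoglycan polymer copes well with weak Siglec binding.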